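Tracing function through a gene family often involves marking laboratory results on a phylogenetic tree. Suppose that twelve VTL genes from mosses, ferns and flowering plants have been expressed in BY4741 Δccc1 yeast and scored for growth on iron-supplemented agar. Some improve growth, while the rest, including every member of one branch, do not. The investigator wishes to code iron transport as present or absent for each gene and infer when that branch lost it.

An ancestral reconstruction is only as sound as its character states, and these negatives cannot yet be coded as absent. The yeast background can determine whether a VTL rescues at all: a protein that appears inert in BY4741 may support growth in the W303 derivative DY150. Taking the plates at face value could thus create an evolutionary loss that never happened.

First, recode every negative as unknown. Next, assay all twelve genes in DY150 Δccc1, so that the scores share a common host. Include the DY150 parent with empty vector, the mutant with empty vector, and the mutant with VIT1 and preferably a proven VTL. Plate fivefold dilutions under inducing conditions with no added iron and with 5 mM FeSO4, and score any consistent gain over the empty-vector mutant as positive. Follow remaining negatives with milder iron and checks of expression and localisation.

Few proteins underpin this strain preference, so compare the two sets of scores to see whether it affects this family. Only then map the trait, labelling it as rescue in yeast, since a negative protein may still transport iron in its plant.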